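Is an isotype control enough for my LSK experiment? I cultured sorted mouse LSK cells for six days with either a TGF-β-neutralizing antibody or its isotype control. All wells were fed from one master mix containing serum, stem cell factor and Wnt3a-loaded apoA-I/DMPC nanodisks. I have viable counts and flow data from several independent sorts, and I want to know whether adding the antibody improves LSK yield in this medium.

It is enough. You would need empty disks if you were comparing loaded disks with buffer and crediting the gain to Wnt3a, since the carrier can boost total and LSK numbers while β-catenin appears unchanged. Here, one master mix gives both arms the same disks at the same dose, and your question concerns only the antibody in that medium.

Go ahead and obtain LSK yield from viable count times LSK fraction. Report antibody over isotype for that yield and for total cells, with the statistics paired by sort.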